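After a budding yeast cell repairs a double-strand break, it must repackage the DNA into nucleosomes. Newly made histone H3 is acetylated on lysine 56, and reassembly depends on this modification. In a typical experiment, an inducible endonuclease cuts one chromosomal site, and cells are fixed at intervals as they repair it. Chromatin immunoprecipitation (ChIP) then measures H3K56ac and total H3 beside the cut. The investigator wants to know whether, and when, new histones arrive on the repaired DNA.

To see these histones arrive, you must stop the cell from erasing their mark. ChIP reports what has been deposited minus what has been removed, and sirtuins appear to deacetylate K56 so promptly that H3K56ac per H3 stays roughly level in wild-type cells. Although the damage checkpoint can downregulate the sirtuin Hst3, this cannot be relied on to protect the mark at one repairable break.

Divide the culture and give one half 25 mM nicotinamide, which inhibits sirtuins. Add it before reassembly starts and maintain it through the last sample. Monitor cutting and repair in each half, and concentrate sampling around the time the repair product emerges. The signal is short-lived even under inhibition, perhaps because histones are exchanged, so a single late sample may show nothing.

From each chromatin preparation, precipitate both H3K56ac and total H3. Quantify a site about 0.6 kb from the break and an uncut control locus, and calculate for each:

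R = (H3K56ac IP/input)/(H3 IP/input)

Compare R at every time with its value before cutting. Graph the loci separately, since the drug may alter acetylation across the genome. Also follow Rad53 phosphorylation to see whether treatment has changed the checkpoint response.

Deposition followed by fast removal predicts a temporary rise at the break in treated cells, with no comparable rise in untreated cells or at the control locus. Judge assembly itself from the fall and return of total H3. If treated cells also give a level trace, test the inhibitor with a bulk H3K56ac immunoblot and the antibody with an rtt109 deletion. Consider too whether transcription supplies enough background H3K56ac to conceal a small gain.

The supporting evidence is limited to an HO break repaired by single-strand annealing in one strain background, so establish peak height and timing yourself. The removal rate is unmeasured, and Hst3 and Hst4 are only the presumed enzymes. Other repair pathways, extensive or irreparable damage, sirtuin mutants and other species may behave differently.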